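A sugar missing from a mass spectrometry library might seem to be missing from the sample. But one workflow for cataloguing sugar-coated protein fragments exports only the sugars on an approved list. The rest are detected and silently discarded, and more runs cannot bring them back. Any fixed admission rule can erase a whole category this way while passing plenty of data.

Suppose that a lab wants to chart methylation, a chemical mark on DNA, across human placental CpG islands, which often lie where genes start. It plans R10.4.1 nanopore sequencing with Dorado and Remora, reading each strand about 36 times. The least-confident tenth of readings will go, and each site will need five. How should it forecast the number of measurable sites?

Confidence is the admission rule here, and it too can shut out the same candidates repeatedly. In place of unlisted sugars are sites that the software probably finds ambiguous nearly every time. These seem to be mostly unmarked, so the survivors may make islands look too methylated.

Although average depth suggests losses below 1%, this filter can remove around 10% of island sites. That estimate is thinly supported, so the lab should use it only until it has a pilot run. It should then count the sites that filtering takes from five or more readings to fewer than five, separately for islands, promoters and GC-rich regions, and base its forecast on those counts.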